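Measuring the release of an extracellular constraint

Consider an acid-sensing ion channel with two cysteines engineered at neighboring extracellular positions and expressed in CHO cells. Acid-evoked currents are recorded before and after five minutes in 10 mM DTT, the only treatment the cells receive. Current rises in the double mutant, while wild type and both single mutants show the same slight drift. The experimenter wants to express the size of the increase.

Wild type can be an inadequate reference when peroxide is used to form a link, because peroxide may also inhibit irreversibly through an unpaired cysteine. These cells received only DTT, and the single mutants follow wild type, so ordinary normalization is appropriate.

For each construct, divide current after DTT by current before it to obtain R. The fractional increase is R_double / R_wildtype − 1. Its dependence on both cysteines suggests that DTT opened a spontaneously formed bond. State the increase as a whole-cell effect, since the fraction of channels initially bonded is unknown.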